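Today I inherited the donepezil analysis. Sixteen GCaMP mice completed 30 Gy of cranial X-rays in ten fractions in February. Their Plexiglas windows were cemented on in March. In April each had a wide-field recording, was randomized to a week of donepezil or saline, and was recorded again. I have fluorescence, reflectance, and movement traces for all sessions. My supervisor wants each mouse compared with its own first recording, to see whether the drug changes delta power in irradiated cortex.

These movies arise when light from the calcium indicator passes through skull, cement, and acrylic to the camera. Measured ΔF/F is aΔF/(aF₀ + B), where a is transmission and B is background, so a paired comparison relies on the treatment leaving that light path alone. This can fail when a window is on the head during an X-ray course, since the implant may deteriorate between recordings in treated animals only.

Here the radiation ended in February and the windows went on in March. They received no dose, and the only treatment between recordings was drug or saline. Each mouse's first session is therefore a sound baseline, and the saline group covers an extra week of window aging and evolving radiation injury. I'll do the analysis as requested.

1. I'll confirm that illumination and camera settings match across sessions, and make the routine checks of brightness and focus with group labels hidden.
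2. I'll register each mouse's two recordings and apply one cortical mask, so that I measure the same tissue twice.
3. I'll remove periods of movement using one threshold throughout, keeping comparable amounts of quiet rest.
4. I'll subtract the camera's dark level, calculate ΔF/F, and use the reflectance data to correct for hemoglobin absorption.
5. I'll estimate spectra with identical settings, integrate from 0.5 to 4 Hz, and average over the mask to get one value per session.
6. For each mouse, I'll calculate d = ln(power after / power before).
7. I'll compare d between donepezil and saline with Welch's t-test, treating the mouse as the unit. Exponentiating the difference in means and its 95% confidence limits gives the drug's fold effect relative to saline.

I'll send that estimate with a plot of every animal's paired values. It will tell us what donepezil does to delta power in irradiated mice, which is the question I was given.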